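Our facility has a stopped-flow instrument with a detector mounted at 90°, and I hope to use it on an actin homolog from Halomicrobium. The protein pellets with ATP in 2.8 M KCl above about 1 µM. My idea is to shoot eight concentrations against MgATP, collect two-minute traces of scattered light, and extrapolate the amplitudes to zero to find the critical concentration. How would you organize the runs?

Begin with hand-mixed tubes. Your detector shares a fluorimeter's limitation, which is that haloarchaeal actin can form sedimentable polymer without measurable scattering. Faster mixing will not fix that, but a crowder may.

1. Give your highest concentration 3 mM MgATP, with and without 17.6% PEG 8000. Prepare ADP and buffer-only partners, and compare them after three hours at 37 °C. These settings are known from one protein only, so adjust them, and skip PEG if it proves unnecessary.
2. If PEG is required, move to a cuvette. The mixture is viscous and may deposit KCl crystals, which scatter light and block tubing. Confirm that it is crystal-free and that ADP reads near background.
3. Replace the short traces with three-hour endpoints at 315 nm and 90°, placing several concentrations below 1 µM. Reread some to check completion.
4. After subtracting PEG blanks, fit I = b + m·max(0, C − Cc) against total protein C, letting baseline b, slope m and critical concentration Cc vary.

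Give this apparent Cc alongside your PEG-free pelleting figure. Rates measured in PEG should not be taken as native kinetics.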